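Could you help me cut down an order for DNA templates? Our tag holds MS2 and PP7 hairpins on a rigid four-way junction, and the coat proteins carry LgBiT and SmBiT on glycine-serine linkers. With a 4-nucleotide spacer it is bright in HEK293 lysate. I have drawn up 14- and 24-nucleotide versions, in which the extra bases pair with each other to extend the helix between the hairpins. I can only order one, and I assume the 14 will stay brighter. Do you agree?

I would order the 24. Your extra bases supply both strands, so halve the number added and multiply by 33 degrees. The 14 adds five pairs, or about 165 degrees, which turns the reporter halves away from each other. Expect nearly background light even with your flexible linkers. The 24 adds ten pairs, or about 330 degrees, which realigns them. Its extra distance should cost only part of the signal.

This rule rests on one scaffold family, so confirm the pair counts by folding both complete tags, and test neighboring lengths when you can.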